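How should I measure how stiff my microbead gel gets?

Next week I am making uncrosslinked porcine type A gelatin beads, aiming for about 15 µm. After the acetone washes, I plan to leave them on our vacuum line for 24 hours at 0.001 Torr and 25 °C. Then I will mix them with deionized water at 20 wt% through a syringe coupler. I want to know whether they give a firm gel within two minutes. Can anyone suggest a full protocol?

Best answer: The most useful change is to skip the vacuum line. Those conditions make your kind of bead slow to wet, even though nothing gets hot. A drop of water disappears into air-dried powder in about a second and takes around six times as long on vacuum-dried powder. Slower hydration means later gelation, so your two-minute test could make perfectly good beads look weak.

Here is what to do.

1. After the last wash, spread the beads in a thin layer somewhere with ventilation suitable for acetone. Leave them for 24 hours at normal pressure, 25 °C and about 25% relative humidity.
2. Cap them in a vial, and resist finishing them off on the pump. If leftover acetone matters for your application, run a separate assay for it.
3. Put 400 mg of powder in one syringe and 1.6 mL of deionized water in the other.
4. Push out the trapped air and attach the coupler. At 25 °C, do 100 back-and-forth cycles, taking one second per cycle.
5. Go straight to a parallel-plate rheometer and read the storage modulus at 25 °C, 1 Hz and 0.5% strain.

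Across batches, keep the number of cycles, trapped air, soaking time and bead size the same. Expect substantially coarser batches to give softer gels.

If some beads do end up on the vacuum line, keep them, because they can still gel. Put the powder and water together in one syringe, wait 60 minutes at room temperature, and continue from step 4. You will get stiffness comparable to that of air-dried beads given the same soak.

That route cannot tell you what happens within two minutes of first adding water, though. Since that is your question, air-dry next week's batch.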